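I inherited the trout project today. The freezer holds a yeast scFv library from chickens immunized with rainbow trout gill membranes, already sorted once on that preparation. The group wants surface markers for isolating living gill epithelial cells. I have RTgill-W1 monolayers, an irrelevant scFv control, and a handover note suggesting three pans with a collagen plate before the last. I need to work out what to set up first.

A quick pan could have me calling extracellular matrix binders surface markers. Gill membranes can carry matrix, and my monolayers make it, so those clones would beat my control too. One late collagen plate would probably miss most of them.

I'll give spare RTgill-W1 cultures about a week to deposit matrix, strip the cells without enzymes, and check that it survives. Every round, starting with round one, gets two cold hours on that matrix before unbound yeast meet live cells. I'll log recovered over applied for both substrates and pick only when cells clearly beat matrix and control.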